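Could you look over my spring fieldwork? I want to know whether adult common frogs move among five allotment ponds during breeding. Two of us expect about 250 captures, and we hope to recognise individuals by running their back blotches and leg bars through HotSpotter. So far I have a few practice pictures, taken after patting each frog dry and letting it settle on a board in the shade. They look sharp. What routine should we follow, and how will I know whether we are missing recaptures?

Change the photography first. Have one person hold each frog under shallow water with its hind legs drawn back. Even on a dried, shaded frog, muscles and skin bumps cast small shadows that hide pigment and give the software false features. Water largely removes these, along with the gloss. The hold matters too, because a sitting frog folds its bars away and a swimming frog keeps changing pose.

1. Rinse the frog in a separate bath.
2. Fill a plain tub with enough clean, amphibian-safe water to cover it. Change the water when bubbles or debris appear.
3. Have your partner hold the ankles and submerge the frog briefly, back upwards. The legs should be eased backwards without twisting or fully straightening, with fingers clear of the lower-leg bars.
4. Shade the tub with an umbrella and turn off the flash. Photograph the whole frog through still water, with the camera square to its back.
5. Keep the best frame. Skin tone can shift within weeks, so save several exposure curves for pale to dark frogs and apply the clearest.
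6. Select the entire body and legs, fingertips included, and orient every image alike.

To measure misses, query independently verified recaptures against a database of about 250 images, with one true match per query. The false rejection rate at rank k is the number of true matches ranked worse than k, divided by the number of true pairs queried. Calculate it at ranks 1, 10 and 20 to choose how many candidates to inspect. For each failure, see whether the matched features fall on shadows or background. Also give observers some queries with no match, to reveal false acceptances.

Support for this routine is limited to indoor, within-season work on one agile frog population, so run that check early on your own outdoor pictures.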